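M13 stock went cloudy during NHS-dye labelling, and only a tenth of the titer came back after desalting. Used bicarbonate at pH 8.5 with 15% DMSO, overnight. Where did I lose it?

You probably lost it when it went cloudy: the phage precipitated, and the aggregates stayed on the desalting column. Heavy labelling with a hydrophobic dye is the likeliest trigger, helped by the long DMSO exposure and any leftover PEG. Overlabelling can also inactivate pIII, and columns can retain some perfectly good phage.

If any reaction mixture remains, spin it and titer the supernatant and resuspended pellet. A coloured pellet alone could just be dye, and aggregates titer low, so qPCR is better if available. Check the eluate too: plenty of genomes with few plaques means inactivation or clumping, while few of either means physical loss. Running unlabelled phage through a fresh column tests the column itself.

Next time, start with clarified phage at about 10^12 particles per mL in bicarbonate at pH 8.3. Use a sulfonated, water-soluble dye, keep DMSO below 5%, and react for one hour at room temperature. Try 20, 100 and 300 µM dye alongside a solvent-only control, then quench with 50 mM Tris. Keep the lowest dose that is bright enough, and clean up by dialysis or two PEG/NaCl precipitations if the column is losing phage.

Soaking the pellet in PBS overnight at 4°C may recover some, but I would label fresh stock for binding or uptake work, where aggregates distort the results.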